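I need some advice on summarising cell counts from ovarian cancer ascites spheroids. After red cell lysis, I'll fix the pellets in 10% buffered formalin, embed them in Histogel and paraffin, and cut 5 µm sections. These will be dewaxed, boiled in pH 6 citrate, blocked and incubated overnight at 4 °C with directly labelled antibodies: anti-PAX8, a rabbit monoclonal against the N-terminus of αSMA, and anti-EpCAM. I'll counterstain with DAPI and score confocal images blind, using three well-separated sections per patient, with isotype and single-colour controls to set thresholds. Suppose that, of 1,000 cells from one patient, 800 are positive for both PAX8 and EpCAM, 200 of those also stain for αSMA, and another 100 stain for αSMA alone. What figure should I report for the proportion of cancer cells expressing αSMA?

Let's start with the denominator. We identify cancer cells by PAX8 and EpCAM together, which gives us 800. The 100 cells with αSMA alone are probably fibroblasts or activated mesothelial cells, so we count them separately.

Could the antibody be seeing β-actin? Actins are very similar, but the N-terminus is where the isoforms differ, which is why it is used to raise specific antibodies. We also have an internal check: every cell contains β-actin, yet 600 cancer cells are αSMA-negative. Cross-reaction strong enough to explain our positives should stain nearly everything, so we can set it aside.

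Could we be assigning a neighbouring stromal cell's αSMA to a cancer cell? That may happen occasionally in packed spheroids, but confocal imaging of 5 µm sections, with EpCAM outlining the cells and PAX8 marking their nuclei, makes it unlikely to explain much of the 200. Our single-colour controls cover bleed-through.

So we report 200/800, or 25% of PAX8-positive, EpCAM-positive cancer cells expressing αSMA in this patient. We can list the αSMA-only population separately as 10% of all cells counted.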